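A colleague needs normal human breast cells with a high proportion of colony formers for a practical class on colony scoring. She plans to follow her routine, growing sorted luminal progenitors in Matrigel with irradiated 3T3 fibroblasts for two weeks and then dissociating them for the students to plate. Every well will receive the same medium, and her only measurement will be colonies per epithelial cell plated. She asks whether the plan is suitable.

The plan suits its purpose. Feeders cause trouble in these cultures when the goal is to measure estradiol's effect. Their own stimulation raises colony-forming frequency so far that the hormone seems to do little, although it roughly doubles the frequency in dense gels without them.

Her wells, however, are all treated alike. With no treatment comparison there is no effect to conceal, and the near doubling that feeders provide is just what the class needs. She can proceed as follows:

1. Coat the wells of a 96-well plate with 50 µL each of phenol red-free, growth factor-reduced Matrigel and let it gel.
2. Add 20,000–35,000 progenitors and 200,000 irradiated 3T3 cells to each.
3. Maintain them for a week in phenol red-free SF7 containing 100 µg/mL bovine pituitary extract.
4. Continue for a second week in phenol red-free SF7.
5. Dissociate the cultures, count the epithelial cells, and plate them in colony assays with feeders.
6. Express the result per epithelial cell plated, so that fibroblasts stay out of the denominator.

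The results of co-culture are not the same in every lab, so she should confirm the benefit with a few feeder-free wells from the same sort, seeded with the same number of progenitors. The benefit to look for is in the proportion of cells forming colonies, which need not mean a greater absolute yield.

A later class on hormone action would call for a different design. She would then treat 50,000 progenitors per well on their own, alongside equally dense co-cultures to check for masking. She could also try PGR, GREB1, H19 and ESR1 in combination on estrogen-depleted spare gels, at 24 hours of treatment and possibly a week, without condemning a culture on flat PGR and TFF1 alone.

For the present class, she should go ahead with the fibroblasts in the gels.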